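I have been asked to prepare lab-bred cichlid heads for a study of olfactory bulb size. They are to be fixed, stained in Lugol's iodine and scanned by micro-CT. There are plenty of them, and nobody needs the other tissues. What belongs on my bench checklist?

Dropping the heads straight into stain would let the lenses load up with iodine, which can cause scan artefacts. I have only anecdotal grounds for that, from goldfish and bamboo sharks, so cichlids may differ.

If the eyes mattered or the fish were irreplaceable, I would first compare the bulbs in a stained spare scanned with and without lenses. Neither applies. Before staining, I will slit each corneal edge, cut the suspensory ligament and lens muscle, and remove the lens, leaving the eye cup. Then I will check the orbital slices for streaks.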